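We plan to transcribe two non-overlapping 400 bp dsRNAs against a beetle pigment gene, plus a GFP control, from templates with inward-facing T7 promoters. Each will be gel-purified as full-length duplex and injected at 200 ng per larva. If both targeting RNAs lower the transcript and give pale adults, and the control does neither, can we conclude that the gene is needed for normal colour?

Best answer: Off-target silencing is the familiar concern, but two independent fragments make it very unlikely.

Your templates do set enzymes on a head-on course, and opposed movement along one molecule can reduce the number of finished products. That is probably why this layout makes severalfold less dsRNA in vitro than outward-facing promoters with separate target copies.

You may well suffer that loss, but to mislead you it would have to change what the animals receive. Each larva gets a fixed mass of purified, full-length duplex, however much the tube produced. Keep your templates, inject as planned, and read that outcome as good evidence that normal pigmentation requires the gene.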